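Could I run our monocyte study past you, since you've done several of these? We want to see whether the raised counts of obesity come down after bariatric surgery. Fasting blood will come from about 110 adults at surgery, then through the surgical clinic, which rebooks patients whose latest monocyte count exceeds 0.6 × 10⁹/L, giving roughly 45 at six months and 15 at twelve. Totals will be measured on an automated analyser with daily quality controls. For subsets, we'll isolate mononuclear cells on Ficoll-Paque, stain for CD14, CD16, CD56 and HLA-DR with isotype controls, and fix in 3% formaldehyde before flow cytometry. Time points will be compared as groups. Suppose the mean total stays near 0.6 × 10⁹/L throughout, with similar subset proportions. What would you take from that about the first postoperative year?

Let me start with who is in each group. At surgery you have everyone, but afterwards you have people who were rebooked because their latest count exceeded 0.6 × 10⁹/L. Anyone whose count falls below that stops contributing, so the outcome you are measuring decides who gets measured again.

Would that be enough to hide a fall? With a baseline mean near 0.6, your 45 returners are roughly the upper part of the distribution. Suppose they started at about 0.75 and now average 0.6. That is a 20% drop, yet the group comparison looks flat. The 15 at twelve months have been selected again for staying high. Some decline in such people is expected from regression to the mean, so even pairing their samples would not isolate a postoperative change in the whole cohort.

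The analyser controls and staining cannot repair this. The subsets come from the same selected patients, so their similar proportions may also be unrepresentative.

I would invite everyone back at six and twelve months regardless of count, or a random sample if cost is limiting, and analyse change within patients. Routine blood counts from primary care might recover some missing totals.

From the data as described, I could not conclude that monocytes stay raised during the first year. A substantial fall across the cohort could produce exactly that flat line.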